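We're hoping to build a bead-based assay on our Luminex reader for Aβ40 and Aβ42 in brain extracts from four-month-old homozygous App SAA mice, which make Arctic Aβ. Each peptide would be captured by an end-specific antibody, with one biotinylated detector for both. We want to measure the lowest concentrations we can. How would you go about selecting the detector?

Start with 4G8, even though the Arctic mutation is inside its binding site. Ruling it out for that reason could lose you the better detector: on MSD V-PLEX, the 4G8 kit is more sensitive than the 6E10 kit in this very tissue. That may not carry over to beads, so check it against 6E10 on serially diluted pooled extract. Include Aβ42/Aβ40 in your results, and compare Arctic and mouse peptide spike recovery before any wild-type comparison. Keep 4G8 unless 6E10 clearly quantifies more dilute samples.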